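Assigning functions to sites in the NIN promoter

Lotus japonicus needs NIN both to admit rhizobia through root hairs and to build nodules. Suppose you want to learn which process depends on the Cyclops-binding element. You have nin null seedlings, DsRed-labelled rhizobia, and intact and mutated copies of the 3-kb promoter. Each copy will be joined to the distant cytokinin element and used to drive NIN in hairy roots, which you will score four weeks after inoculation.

Clone about 5 kb around the cytokinin element, keeping roughly 2.4 kb upstream and 2.2 kb downstream of its 472-bp core. A 1-kb fragment also rescues, but yields infected nodules only about half as often. In that barely sufficient construct, mutating the Cyclops-binding element removes both root hair infection threads and nodules, so the site appears essential for both. With 5 kb, the threads disappear but nodules still form. Build both promoter versions on the longer fragment and score each process separately. This length works in Lotus hairy roots, but is not a proven minimum.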